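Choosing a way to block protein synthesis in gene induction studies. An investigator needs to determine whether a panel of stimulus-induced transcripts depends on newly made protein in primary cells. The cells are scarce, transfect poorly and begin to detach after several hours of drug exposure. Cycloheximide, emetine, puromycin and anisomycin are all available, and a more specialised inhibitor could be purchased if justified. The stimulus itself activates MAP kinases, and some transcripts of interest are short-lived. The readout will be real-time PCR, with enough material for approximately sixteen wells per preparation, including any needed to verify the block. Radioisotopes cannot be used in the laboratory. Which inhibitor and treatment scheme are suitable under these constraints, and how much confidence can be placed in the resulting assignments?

Use cycloheximide at 10 µg/ml, added 15 to 30 minutes before stimulation and maintained until harvest. Sample early as well as late, because an initially inhibited transcript can catch up by two hours and look independent. Avoid anisomycin, which strongly activates p38 and JNK, and puromycin as the blocker, since truncated proteins cause stress. No specialised inhibitor is needed.

- Assign twelve wells to vehicle, stimulus, inhibitor and both, at 30, 60 and 120 minutes.
- Use four to verify at least 95% inhibition by anti-puromycin blot after a final ten-minute pulse: unlabelled, labelled vehicle, and two labelled with cycloheximide.
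- Repeat in three preparations for replication, confirming key genes with emetine, which is irreversible.

Induction above inhibitor alone is good evidence of independence if essentially undiminished from its first rise. Early loss of over about 20% suggests some dependence, even if expression recovers. Lost induction needs caution, since toxicity can mimic it. Cycloheximide stabilises short-lived transcripts and can prolong MAP kinase signalling, so check ambiguous genes with intronic primers and no-RT controls.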